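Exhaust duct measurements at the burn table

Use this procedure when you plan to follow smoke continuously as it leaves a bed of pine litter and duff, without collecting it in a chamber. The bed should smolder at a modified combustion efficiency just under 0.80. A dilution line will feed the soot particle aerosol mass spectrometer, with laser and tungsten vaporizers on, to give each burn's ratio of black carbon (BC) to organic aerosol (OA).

Count only C₁⁺–C₄⁺ as BC.

1. Sum the clusters at m/z 12, 24, 36 and 48 for BC, then divide by OA. This matches thermal-optical ratios, whereas the full sum overshoots because larger clusters contribute around 90% of its signal, likely through laser charring of organics.
2. Run parallel filters for thermal-optical BC/OA, since agreement may not carry over to every instrument or laser setting.
3. Compare both sums with that reference. Keep the full sum if it agrees, and use the filter if neither does. Otherwise, report the C₁⁺–C₄⁺ ratio.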